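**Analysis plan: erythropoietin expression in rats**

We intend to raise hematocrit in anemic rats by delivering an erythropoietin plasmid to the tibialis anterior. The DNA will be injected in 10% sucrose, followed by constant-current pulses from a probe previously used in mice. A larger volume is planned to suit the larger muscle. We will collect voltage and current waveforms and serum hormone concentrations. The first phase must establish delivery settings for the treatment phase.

The customary approach is to let the DNA disperse for several minutes and assume that a generous volume keeps conductance low throughout. That assumption fails in living mouse muscle, where roughly 40% of the fall is reversed after a minute and all of it after five. Conductance may then exceed baseline, although this is less certain. Since V = I/G, recovery removes the field gain at constant current, and a minute's hesitation can sacrifice about half the expression. The mouse evidence is narrow, and rat perfusion, muscle size and injection volume may change the rate. We will therefore pulse immediately by default and measure the rat time course ourselves.

1. Baseline conductance will come from uninjected muscle, using the final probe and pulse settings. Saline-injected muscle is unsuitable because its higher conductance would exaggerate the apparent benefit.
2. The generator will be armed before each injection and able to supply approximately twice the baseline voltage.
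3. Electrodes will be carried on the needle so that no instrument exchange is needed.
4. The operator will inject, center the contacts in the bolus and trigger without pausing. Elapsed seconds will be documented and kept uniform between rats.
5. Measured current divided by measured voltage will give G_pulse. Relative field will be reported as G_baseline/G_pulse, an approximation that includes electrode interface effects. Wherever G_pulse is not below baseline, we will assign no gain and review timing, probe position and leakage.
6. An initial cohort will be allocated to delays of zero, one or five minutes. Only one muscle per rat will be treated, so that serum hormone can be attributed to a single delay. Both conductance and hormone concentration will be plotted against the actual interval.

If handling imposes a wait, the treatment current will be chosen as I = V_target × G_delay, using conductance measured at that wait. Settings will be carried into the treatment phase only together with the interval at which they were established.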